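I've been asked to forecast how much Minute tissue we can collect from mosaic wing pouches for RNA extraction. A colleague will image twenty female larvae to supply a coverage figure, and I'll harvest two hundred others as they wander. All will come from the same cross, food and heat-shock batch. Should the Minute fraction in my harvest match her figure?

The obvious worry is variable induction between batches, but we are sharing one.

What bothers me is that the estimate comes from one subset and the harvest from everyone. If subsets differ, changing which ones I sample changes the average without anything happening to them. A piece cut beside the red cells on a plasma strip similarly overstates protein in the rest, though nobody knows why.

Her females are that rich piece, so my harvest should fall short, and I might blame my dissections. Minute cells cover substantially less of the male pouch. This holds with autosomal FLP, but not for neutral clones.

I'll sex the larvae and harvest only females, or get a male figure and forecast each sex separately. I won't read poorer male yield as more killing: border apoptosis shows no detectable sex difference, and must be measured separately.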